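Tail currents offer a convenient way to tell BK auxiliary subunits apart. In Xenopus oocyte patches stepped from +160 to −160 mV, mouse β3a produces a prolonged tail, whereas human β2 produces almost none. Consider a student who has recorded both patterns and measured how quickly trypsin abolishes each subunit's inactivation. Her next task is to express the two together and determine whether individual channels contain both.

She must first calibrate their competition. Equimolar cRNAs yield essentially β2-like currents, although β3a is potent alone and inactivates two to three times faster. Even a fourfold excess recovers only about half its tail. With β2:α near 1:1, she should therefore inject β3a in 4-, 8-, 12- and 24-fold excess, without changing stocks or oocyte batch. Injected amounts Q2 and Q3 enter each assembly model through the effective β2 fraction, p = sQ2/(sQ2 + Q3). A single factor s is fitted to all digestion curves together. Without this correction, the fits may fail to converge.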